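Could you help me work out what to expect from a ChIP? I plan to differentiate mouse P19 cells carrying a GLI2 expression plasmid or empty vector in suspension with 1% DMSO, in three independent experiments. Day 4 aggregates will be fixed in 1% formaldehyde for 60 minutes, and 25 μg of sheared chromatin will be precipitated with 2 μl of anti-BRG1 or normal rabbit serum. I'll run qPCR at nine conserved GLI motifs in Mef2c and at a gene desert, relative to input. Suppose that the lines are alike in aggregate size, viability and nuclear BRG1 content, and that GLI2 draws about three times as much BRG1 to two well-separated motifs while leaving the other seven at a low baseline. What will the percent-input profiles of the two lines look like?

Percent input measures the fraction of a sequence recovered with the antibody, so it reflects BRG1 occupancy, crosslinking and precipitation efficiency, and nonspecific carryover. The question is whether the procedure preserves the assumed threefold difference.

The 60 minute fixation is long compared with the usual 10 minutes, and it could mask epitopes or make chromatin harder to shear. However, BRG1 is recruited largely through protein contacts, which benefit from longer crosslinking, and formaldehyde must also penetrate the aggregates. With aggregate size, viability and BRG1 content matched, any loss should be similar in both lines. To erase the difference, it would have to reduce specific recovery almost to the serum background, which is possible but not the likeliest outcome. Fragments of a kilobase or more would broaden the peaks into nearby motifs, but would not merge two well-separated sites. A gel of reverse-crosslinked input will show the resolution achieved.

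Background also compresses ratios, because it adds to the signal in both lines. As an illustration, specific recoveries of 0.04% and 0.12% on a background of 0.01% would read as 0.05% and 0.13%, a ratio of 2.6. Background would have to equal the baseline specific signal to bring the ratio down to two, and the serum and gene desert controls will reveal its size.

The GLI2 line should therefore show two distinct peaks at the recruiting motifs, roughly two to three times the empty-vector values and closer to three if background is low. The other seven motifs should be low and similar in both lines, apart from a possible shoulder at any lying within a fragment length of a peak. The empty-vector profile should be comparatively flat, with the gene desert and normal serum low in both lines. Absolute percentages depend on the antibody, but will probably be well below 1%.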